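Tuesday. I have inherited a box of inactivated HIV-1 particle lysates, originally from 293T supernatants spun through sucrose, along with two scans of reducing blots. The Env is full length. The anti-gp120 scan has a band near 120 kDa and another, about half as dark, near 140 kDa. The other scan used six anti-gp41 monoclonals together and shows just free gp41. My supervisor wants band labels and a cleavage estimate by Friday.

What do I actually know? Free gp41 tells me that some Env was cut. It does not tell me that those six antibodies can detect gp160, and cocktails can miss it altogether. Nor is 140 kDa too small for precursor. If I call everything gp120, I could be claiming complete cleavage when the answer is nearer two thirds. My working assignment for the top band is therefore gp160.

First comes the experiment that matters most, a parallel blot for the membrane-proximal external region. I will look up whether our strain has the 2F5 epitope, then use that antibody at 2 µg/ml. I need lanes of Env-free particles and known gp160 at a level similar to my top band. I am looking for specific signal on top and none below, and faint is enough. I cannot interpret a blank without seeing the control gp160.

Second, I will digest reduced, denatured lysate with PNGase F and probe for gp120. Two products, near 60 and 90 kDa, would indicate gp120 and precursor, whereas glycoforms should merge near 60. A longer digest with more enzyme will help check completeness. I won't use Endo H, which could park both near 90.

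Third, I will try lectins at about 2 µg/ml. I expect GNA to prefer the top band if it carries immature, mannose-rich glycans. AAL may prefer the bottom or bind both, so I will give it little weight.

Last, I will measure bottom/(bottom + top) on an unsaturated anti-gp120 exposure after subtracting background, leaving the gp41 scan out. Transfer, antibody binding and shed gp120 all blur that number.

If the checks line up, Friday's summary will describe mixed cleaved and uncleaved Env, with the assignment marked probable, since the precedent is thin and unexplained. I must also mention that sucrose pellets contain vesicles, so the precursor need not be on virions.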